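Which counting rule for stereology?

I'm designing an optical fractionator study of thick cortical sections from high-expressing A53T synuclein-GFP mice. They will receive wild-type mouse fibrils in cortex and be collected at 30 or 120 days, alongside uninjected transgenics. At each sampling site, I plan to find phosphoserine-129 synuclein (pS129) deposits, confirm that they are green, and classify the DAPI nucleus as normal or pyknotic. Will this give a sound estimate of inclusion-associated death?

Reverse your channel order: mark intense, compact GFP before looking at pS129, using a threshold from the uninjected mice. A handful of inclusions in this line can be pS129-negative, often in pyknotic cells, and unbiased sampling cannot recover cells that your rule excludes.

Then record pS129 and nuclear shape, and compute each animal's pyknotic fraction with and without the negatives. If they raise it, I would lean towards trying a GFP-defined count, provided they take up an amyloid dye in a separate channel. Finding them dye-negative, or enclosed by microglia or other engulfing cells, would turn me against that. Matching estimates would persuade me that your rule was fine.

Tally NeuN, GFAP and Iba1 hosts separately. Expect about half of inclusions to be neuronal on day 30 and about 90% astrocytic on day 120. Median survival is around a week for affected neurons but exceeds 80 days for non-neuronal hosts, and cleared cells never enter your frame.

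Publish both estimates per host and day, and put unconfirmed negatives on their own line.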